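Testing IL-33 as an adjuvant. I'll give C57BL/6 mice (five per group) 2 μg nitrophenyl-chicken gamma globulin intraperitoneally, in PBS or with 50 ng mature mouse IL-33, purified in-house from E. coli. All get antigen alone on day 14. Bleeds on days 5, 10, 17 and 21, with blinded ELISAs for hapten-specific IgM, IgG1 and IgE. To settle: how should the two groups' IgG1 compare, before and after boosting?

The baseline is a small dose of soluble protein without adjuvant, which primes poorly. The PBS group should make little hapten-specific IgG1 at first and only a modest amount after boosting. IL-33 acts through ST2 on peritoneal mast cells, innate lymphoid cells and other cells, inducing type 2 cytokines and supporting dendritic cell activation and T cell help. These conditions favour IgG1. However, a single 50 ng dose is cleared and oxidised quickly and provides no antigen depot, so it is more likely to establish memory than to sustain a large primary antibody response.

The main concern with protein made in E. coli is that endotoxin could supply the adjuvant effect. The dose limits that possibility. A reasonably purified preparation at 1 to 10 endotoxin units per microgram would deliver 0.05 to 0.5 units, or roughly 5 to 50 pg of lipopolysaccharide. Conventional adjuvant doses are in the microgram range, and even allowing for effects at tens of nanograms, the contaminant would have to approach the mass of the IL-33 itself. Even a poor preparation at 1,000 units per microgram would deliver only about 5 ng. Endotoxin is therefore unlikely to explain a large difference, and a routine measurement on the batch would confirm the margin. Any contamination in the antigen is shared by both groups.

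Before boosting, IgG1 should be near background in both groups on day 5, and low on day 10 with at most a small advantage for IL-33. After boosting, the IL-33 group should pull clearly ahead, beginning around day 17 and most evidently on day 21, as memory cells generate a recall response that the poorly primed PBS group largely lacks. That difference can reasonably be credited to IL-33 acting during priming.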